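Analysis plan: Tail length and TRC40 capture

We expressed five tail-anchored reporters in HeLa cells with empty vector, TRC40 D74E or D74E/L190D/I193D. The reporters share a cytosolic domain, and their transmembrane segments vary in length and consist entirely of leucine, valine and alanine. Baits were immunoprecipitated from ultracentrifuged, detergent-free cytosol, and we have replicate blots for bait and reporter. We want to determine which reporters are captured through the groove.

The usual first choice is to treat the aspartate mutant as a groove-disabled control and score the loss of binding. That is appropriate here.

The comparison can mislead when a transmembrane segment has a central histidine, as in golgin-84, because the negatively charged groove may still accommodate it. Such candidates need an opposite-charge mutant before their retention can be interpreted. Our segments contain only leucine, valine and alanine, so none has a residue that could pair with the aspartates. We will proceed with the existing baits.

For each replicate, we will subtract the empty-vector background, divide reporter signal by bait signal, and express the mutant value relative to D74E. We will report the mean log ratio and its confidence interval for each reporter.

Reporters recovered above background with D74E and reproducibly reduced with the mutant will be scored as groove-dependent. Those recovered equally will be scored as showing no evidence of groove dependence, and those absent from both as not captured. These calls concern binding and will not establish that delivery requires TRC40.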